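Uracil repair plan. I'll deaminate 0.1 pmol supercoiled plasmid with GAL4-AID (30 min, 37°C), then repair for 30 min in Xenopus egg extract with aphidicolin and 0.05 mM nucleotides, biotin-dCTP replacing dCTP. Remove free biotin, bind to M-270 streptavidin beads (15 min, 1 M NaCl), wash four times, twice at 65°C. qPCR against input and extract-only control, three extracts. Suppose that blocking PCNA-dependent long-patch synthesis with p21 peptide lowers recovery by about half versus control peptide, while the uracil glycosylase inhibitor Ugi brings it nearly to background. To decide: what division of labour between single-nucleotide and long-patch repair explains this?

I first need both routes to be visible. AID turns C into U opposite G, so even single-nucleotide repair inserts biotin-dC. The Ugi result tells me that nearly all labelling begins with uracil excision, leaving little room for glycosylase-independent mismatch repair or nick labelling.

Could long patches be captured preferentially? That would matter if singly labelled plasmids were recovered much less efficiently. One biotin should hold through these washes, though, and with free biotin removed the beads have ample capacity. Extra biotins may speed capture during 15 minutes, but a patch of a few nucleotides adds only one or two more cytosines. I expect a modest bias, too small to erase either contribution.

I also wonder how far the ratio generalises. Aphidicolin restrains polymerases δ and ε, blocked patches may be finished by polymerase β, and a plasmid with several lesions is recovered if just one is labelled. These all tend to understate normal long-patch use.

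My reading is that both branches of glycosylase-initiated base excision repair contribute substantially. About half the recovery requires PCNA-dependent long-patch synthesis, and the rest is most likely single-nucleotide repair, possibly with some PCNA-independent longer patches. I would report that as a rough division of the signal under these conditions, since the assay counts plasmids and not individual repair events.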